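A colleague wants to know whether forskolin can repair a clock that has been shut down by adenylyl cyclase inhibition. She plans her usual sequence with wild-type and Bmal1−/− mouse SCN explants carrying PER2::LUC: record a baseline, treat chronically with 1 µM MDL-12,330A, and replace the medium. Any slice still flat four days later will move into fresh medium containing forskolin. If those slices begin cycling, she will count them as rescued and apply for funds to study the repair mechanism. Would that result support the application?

It would not, because delivering the forskolin also gives the slices a second washout. After chronic MDL-12,330A, Bmal1−/− SCN explants usually restart only after that second wash, although wild-type explants recover immediately after the first. The pattern has been described without recovery rates being measured, but it is reason enough to change her design. Her flat slices are likely to be mutants that would have restarted in plain medium, and she would credit their recovery to forskolin.

She should first establish which slices have anything to repair. After the first wash, she should lift each arrhythmic mutant into another dish of drug-free medium and continue recording. There is no established timing, so her four-day gap is a reasonable choice, followed by another week. She should fit the baseline and look for repeated individual peaks without demanding a 24-hour period, since mutant intervals are irregular and average about 18 hours.

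Only slices that remain flat should enter the rescue test, after a check of viability and drug carryover. She should divide those between forskolin and vehicle, with identical transfers, and base the application on that comparison.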